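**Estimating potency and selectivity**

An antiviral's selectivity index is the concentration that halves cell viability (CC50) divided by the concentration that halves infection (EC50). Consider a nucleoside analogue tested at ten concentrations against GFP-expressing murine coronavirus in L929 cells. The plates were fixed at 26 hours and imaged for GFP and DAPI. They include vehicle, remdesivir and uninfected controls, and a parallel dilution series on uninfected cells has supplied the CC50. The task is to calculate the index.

A curve fitted straight to GFP is liable to overstate the EC50 and understate selectivity. This virus fuses and kills cells, and fluorescence falls rapidly after peaking at around 20–24 hours. Some syncytia stay attached as dark clusters of nuclei, which a GFP score treats as uninfected. Vehicle wells probably lose the most signal, so a partly effective dose can look as green as no drug at all.

Establish the response before fitting it.

1. Segment the DAPI nuclei with size limits that retain large clumps.
2. Measure GFP area above a threshold taken from uninfected wells.
3. Detect syncytia using only DAPI. Merge neighbouring nuclei, for example with CellProfiler's SplitOrMergeObjects, and filter by area or nuclear count. This is the decisive step, so verify that it recovers hand-marked syncytia, dark ones included, and almost nothing in uninfected wells of equal density.
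4. Tabulate nuclei, GFP area, syncytium count and cluster area per imaged area. Counts alone can fall as syncytia join.
5. Calculate the fraction of nuclei within either mask, counting each once. Use DAPI area throughout if nuclei are inseparable.
6. Convert each infection measure to inhibition as 100 × (vehicle − treated)/(vehicle − uninfected), using same-plate control means.
7. Fit a four-parameter logistic curve to inhibition of the combined fraction, read the EC50 and divide the CC50 by it.

Remdesivir should reduce green area and syncytia while preserving nuclei. Inspect the uninfected dilution series for drug-induced clumping, and suspect toxicity or detachment wherever GFP and nuclei are both scarce.

The size of the bias is not established, and the combined score needs local validation. Overlay the masks to measure the share of dark syncytia at each dose. Detached cells cannot be recovered, so if loss is heavy, run a time course with GFP, brightfield and Annexin V, then repeat with fixation at or just before the GFP peak.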